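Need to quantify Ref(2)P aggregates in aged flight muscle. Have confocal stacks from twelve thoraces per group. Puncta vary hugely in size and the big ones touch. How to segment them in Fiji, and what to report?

I'd use a fixed threshold followed by a seeded 3D watershed, and make aggregate volume fraction your main readout, since it barely depends on how touching puncta are split.

1. Check voxel calibration, confirm identical acquisition settings without saturation, and blind the filenames.
2. Mask the muscle, ideally using phalloidin, and analyse a consistent depth.
3. Apply a Gaussian blur of about one pixel, then Subtract Background with a radius larger than your biggest aggregate.
4. Try Otsu or Triangle on several stacks from each group, then choose one fixed threshold for everything.
5. Install MorphoLibJ and run Distance Transform Watershed 3D, increasing the dynamic setting until single aggregates stop fragmenting. If clumps have distinct bright centres, seed from intensity maxima using 3D ImageJ Suite instead.
6. Exclude objects below your resolution limit, check overlays, and batch it as a macro.

If the threshold misses small, dim puncta, train a Labkit classifier on images from all groups.

Report percentage of muscle volume occupied, number per 1,000 cubic micrometres and median aggregate volume, alongside your settings and a segmentation overlay. Plot one point per thorax, so n is twelve, and compare two groups with Welch's t test or more with ANOVA. Rerun with the threshold 20% higher and lower to check that the conclusion holds.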